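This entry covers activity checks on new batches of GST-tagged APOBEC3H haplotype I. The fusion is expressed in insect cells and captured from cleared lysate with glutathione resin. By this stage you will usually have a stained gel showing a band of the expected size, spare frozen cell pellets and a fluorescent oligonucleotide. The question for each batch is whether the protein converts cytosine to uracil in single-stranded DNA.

Run the reaction while the protein is still on freshly washed beads. Elution can leave this fusion with no detectable activity, so a blank eluate does not show that the enzyme was inactive.

1. Schedule capture and assay together, because bound enzyme also decays at 4°C. Prepare the E56A catalytic mutant alongside it.
2. Wash in cold PBS with 250 mM NaCl and 1% Triton X-100 to remove loosely bound protein, then repeat without detergent.
3. Skip elution. Make a 50% slurry in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT.
4. Immediately dispense 18 µL portions with a wide-bore tip. Remix each time, since settling changes the enzyme dose.
5. Add 2 µL of 1 µM fluorescent oligonucleotide whose only cytosine follows a thymine. One target gives one labelled product.
6. Incubate for two hours at 37°C, keeping the beads suspended so that DNA reaches the enzyme. These volumes and temperatures are starting points.
7. Pellet the beads. Treat the supernatant with uracil DNA glycosylase and then alkali to break the strand at uracil, and run a denaturing gel.
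8. Subtract background and calculate the fraction deaminated as product/(product + remaining substrate).
9. Confirm that E56A and no-glycosylase reactions are blank, since product there suggests contamination. Incubate a uracil-containing oligonucleotide with beads to check recovery and cleavage.

For weak signals, use more or fresher beads and try RNase A in parallel, because RNA can inhibit APOBEC3H. Do not count on RNase or speed to rescue an eluate. The loss is an unexplained, unquantified observation for this construct, which you can check by comparing matched amounts of bound and eluted protein from one batch. Beads are poorly suited to kinetic constants, so for those consider Strep-tagged enzyme from human cells.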